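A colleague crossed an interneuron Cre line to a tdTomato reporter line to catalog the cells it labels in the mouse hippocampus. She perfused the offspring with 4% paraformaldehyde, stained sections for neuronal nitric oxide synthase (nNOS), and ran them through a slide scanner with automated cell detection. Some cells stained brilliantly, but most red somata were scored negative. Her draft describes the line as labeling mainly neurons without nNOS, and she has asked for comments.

The 4% perfusion stands out, because it can hide nNOS, probably by masking epitopes. She could be missing about half the positive somata, even while strong expressers shine. Merely shortening a post-fix may not help. She should fix fresh tissue briefly in 1% paraformaldehyde, avoiding 4% entirely, and pilot the shortest time that preserves structure and tdTomato. Because the gain varies, she should stain 4% tissue alongside it before recounting. Confocal checks must exclude signal from pyramidal cells, which will now stain. Her count will still omit cells stained only in their processes.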